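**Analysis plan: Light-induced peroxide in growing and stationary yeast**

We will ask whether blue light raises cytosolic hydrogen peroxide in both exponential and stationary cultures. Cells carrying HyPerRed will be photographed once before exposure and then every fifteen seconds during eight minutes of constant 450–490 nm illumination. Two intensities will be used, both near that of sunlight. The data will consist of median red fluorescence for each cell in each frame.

**Expected traces.** We anticipate a shoulder of around two minutes and then a decline, with the higher intensity giving the lower curve despite producing more peroxide. Cumulative bleaching by blue light can outweigh oxidation, which brightens HyPerRed twofold or so at most. Raw change will therefore not serve as the outcome.

**Reference.** Cells carrying the peroxide-insensitive C199S variant will be imaged identically for each growth phase and intensity. Evidence of peroxide will be a smaller decline in the sensor than in this reference.

**Outcome.** Each cell will be scaled to its pre-exposure value, giving f. We will compute R = f_sensor/mean(f_C199S) within each phase, intensity and time point. We expect R to exceed 1 wherever peroxide rises. Figures will show mean R with its uncertainty alongside both uncorrected traces.

**Testing.** Final-frame f values will be compared between probes before correction, using a Mann–Whitney test if they are skewed.

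**Checks and limits.** Added peroxide under minimal light will verify that only the sensor responds. R assumes matched bleaching and does not give concentrations. Because the shoulder is sparsely documented, we will measure its duration ourselves.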